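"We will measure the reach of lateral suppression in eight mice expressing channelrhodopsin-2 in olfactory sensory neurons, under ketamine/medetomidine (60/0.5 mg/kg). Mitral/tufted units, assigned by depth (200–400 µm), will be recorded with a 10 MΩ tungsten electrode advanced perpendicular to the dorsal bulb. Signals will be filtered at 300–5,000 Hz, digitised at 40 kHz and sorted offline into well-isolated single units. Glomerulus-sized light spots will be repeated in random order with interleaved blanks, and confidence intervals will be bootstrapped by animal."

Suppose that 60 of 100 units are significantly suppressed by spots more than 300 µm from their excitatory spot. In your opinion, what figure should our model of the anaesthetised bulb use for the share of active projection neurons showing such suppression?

The first thing I would consider is whether the units really are projection neurons, since depth is an imperfect guide and granule cells lie in and just below the mitral layer. Granule cells are small, however, fire sparsely under anaesthesia, and produce weak extracellular spikes that are rarely well isolated with a tungsten electrode. Even if five of your 100 units were misassigned, the true share would lie between 55/95 and 60/95, or 58–63%. Contamination would have to be implausibly heavy to change your model.

The other issue is that suppression can only be seen in a cell that is firing, and extracellular recording favours such cells. That would matter if you were extrapolating to all mitral/tufted cells, including silent ones, or to awake animals. You are modelling active cells under anaesthesia, which is the population you sampled. Weak suppression may be missed in the slowest units, so the figure describes detectable suppression, but nothing here justifies a numerical correction.

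I would use 0.60, with your animal-level bootstrap interval as the range for sensitivity analysis. Independent units would give a 95% interval of roughly 50–70%, and clustering within eight mice will probably widen that somewhat. Describe it as the share of active mitral/tufted cells detectably suppressed by glomerulus-sized light spots more than 300 µm from their excitatory spot under ketamine/medetomidine.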